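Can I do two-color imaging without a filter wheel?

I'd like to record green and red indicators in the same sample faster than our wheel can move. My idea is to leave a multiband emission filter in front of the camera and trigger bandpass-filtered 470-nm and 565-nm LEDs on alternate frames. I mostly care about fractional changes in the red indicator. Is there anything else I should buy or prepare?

Yes, that design works. Buy a 450-nm longpass for the excitation side, and prepare a green-only sample and a matching blank.

Once the wheel is gone, nothing stops green emission during your red exposures. People usually dismiss this because yellow light scarcely excites green indicators. However, an LED sold as 565 nm can have an extra bump around 425 nm that gets past its bandpass. The resulting green glow could pad your red baseline and reduce ΔF/F. The evidence doesn't yet say whether that is significant in practice, so the longpass is simply a low-cost safeguard.

With it installed, shoot both controls under both LEDs at your normal settings and subtract the blank. Adjust the leftover 565-nm signal for brightness. For example, double it if your real sample is twice as green as the control.

If that is tiny compared with your red signal, use the red frames as they are. If it isn't, compare longpass in against longpass out. A loss beyond normal filter transmission means violet leakage, so leave it in. No extra loss means you should check your blank and look for direct excitation.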